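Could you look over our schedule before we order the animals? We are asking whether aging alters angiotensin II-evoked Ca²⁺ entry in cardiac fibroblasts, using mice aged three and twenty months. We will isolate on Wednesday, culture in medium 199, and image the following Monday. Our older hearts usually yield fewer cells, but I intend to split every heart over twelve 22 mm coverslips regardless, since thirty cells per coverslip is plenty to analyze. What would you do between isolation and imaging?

I would fix local density above about 300 cells/mm² in both groups, even if that means fewer coverslips. Thinly seeded fibroblasts will be myofibroblast-like by Monday, with blunted release and possibly no entry. Your lower yields could therefore masquerade as aging.

On Wednesday, put each non-myocyte fraction into a 25 cm² flask with 10% serum, refreshing the medium two hours later.

Thursday matters most. Trypsinize for about three minutes, wash, and adjust to 1,000 cells/µL. Leave 10 µL standing on each dry coverslip, spanning 6 mm or less. Give it 1–2 hours in a humidified incubator, then slowly add 1–2 mL of medium.

On Sunday, at least 24 hours ahead, switch from serum to 0.01% bovine serum albumin.

On Monday, record from individual cells well inside each patch. Young controls should show release with 100 nM angiotensin II in Ca²⁺-free buffer, followed by entry in 2 mM Ca²⁺. Compare nuclear counts and α-smooth muscle actin staining between ages. The 300 figure is not firmly established, so test a range of densities if those controls fail.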